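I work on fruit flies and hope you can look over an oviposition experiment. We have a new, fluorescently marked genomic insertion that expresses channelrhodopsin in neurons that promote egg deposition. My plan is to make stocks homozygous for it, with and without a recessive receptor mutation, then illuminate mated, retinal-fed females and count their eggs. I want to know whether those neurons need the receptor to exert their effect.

I would use one copy. In C. elegans, one channelrhodopsin integrant leaves egg-laying neurons abnormal in some homozygotes but normal-looking in heterozygotes, according to unquantified bench observations. For your flies, assume neither harm nor safety. Any damage that hit mutants harder would mimic lost signaling despite matched transgenes.

Cross homozygous transgenic males to nontransgenic virgins, with both parents homozygous for the receptor mutation, and make a parallel control cross. Inspect the neurons in unselected marked daughters. Replace the insertion if it leaves them abnormal; otherwise, count eggs from freshly bred heterozygotes.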